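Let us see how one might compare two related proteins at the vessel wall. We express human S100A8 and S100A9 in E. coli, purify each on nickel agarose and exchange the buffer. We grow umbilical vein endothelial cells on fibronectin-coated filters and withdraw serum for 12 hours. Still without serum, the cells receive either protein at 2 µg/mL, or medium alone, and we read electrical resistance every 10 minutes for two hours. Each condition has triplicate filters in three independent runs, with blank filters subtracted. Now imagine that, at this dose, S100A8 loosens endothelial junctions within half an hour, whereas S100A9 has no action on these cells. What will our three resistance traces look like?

Before we draw the traces, let's ask what else arrives with each protein. Both come from E. coli, and neither nickel agarose nor buffer exchange reliably removes lipopolysaccharide. Our medium control contains none, so if endotoxin opened the junctions, even inactive S100A9 would appear to work.

For that to happen, these cells must respond to it within our two hours. Umbilical vein endothelial cells have TLR4 but very little membrane CD14, and their sensitive response to endotoxin depends on soluble CD14 and LPS-binding protein supplied by serum. We withdrew serum 12 hours earlier and never put it back. If we allow a rough contamination of 1 to 10 ng per microgram of protein, we add 2 to 20 ng/mL. Without those serum helpers, we would probably need something nearer micrograms per millilitre, and the barrier loss would usually develop over several hours. Endotoxin may well be present, then, but it is unlikely to move these traces appreciably.

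We might also wonder whether starvation leaves enough barrier to measure. These monolayers have modest resistance even when healthy, and serum withdrawal can lower it. To hide the S100A8 response, though, it would have to bring them close to the blank filters, which we would see in our starting readings. A confluent layer on fibronectin should generally tolerate 12 hours, and any gradual decline is shared by all three conditions.

So we draw medium alone as a roughly flat line, perhaps with a brief disturbance on addition and a little drift. We draw S100A9 essentially on top of it. The S100A8 trace separates downwards over the first two or three readings and is clearly lower by 30 minutes, staying below the other two for as long as the junctions remain loosened.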